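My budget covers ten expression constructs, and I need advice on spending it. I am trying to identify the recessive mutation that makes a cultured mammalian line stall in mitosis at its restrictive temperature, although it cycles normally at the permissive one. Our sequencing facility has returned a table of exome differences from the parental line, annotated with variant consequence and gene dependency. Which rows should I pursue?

Pursue the rows whose genes act in mitosis or neighboring processes, including those with stops, frameshifts or broken splice sites. It is tempting to assume that a null would fail at both temperatures, but some genes become necessary only in the heat. For the same reason, low dependency at 37 °C must not lower a gene's rank. Spend first on the closest functional matches, then divide what remains between probable loss-of-function alleles in any gene and conserved substitutions in essential genes. Their relative frequency is unknown, so let rescue decide.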